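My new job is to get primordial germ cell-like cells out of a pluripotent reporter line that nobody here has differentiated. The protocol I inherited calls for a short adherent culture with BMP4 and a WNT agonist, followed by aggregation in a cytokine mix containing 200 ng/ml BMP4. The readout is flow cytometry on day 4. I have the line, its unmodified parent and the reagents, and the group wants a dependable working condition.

My instinct is to run the full dose and use wells without BMP4 as blanks. But BMP4 appears twice in this protocol, so those wells would contain cells already exposed to it. The fate depends on BMP, yet after this kind of priming a further dose can suppress it in some lines. My supposed blanks might be my most productive wells.

I will therefore hold the adherent step constant and aggregate at 0, 10, 30, 100 and 200 ng/ml, with full replication throughout. I should be ready for a curve that falls from the very start. The unmodified parent and undifferentiated reporter cells will set my gate, since a gate based on zero could hide real positives.

For each dose I need the positive fraction and that fraction multiplied by live cells per aggregate. I will weigh both, then check that the winner expresses SOX17, TFAP2C, POU5F1 and NANOS3 with diminished SOX2.

Perhaps the first exposure is simply sufficient, but that is unproven and the evidence is slim. I will repeat the series and titrate any later clone afresh.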